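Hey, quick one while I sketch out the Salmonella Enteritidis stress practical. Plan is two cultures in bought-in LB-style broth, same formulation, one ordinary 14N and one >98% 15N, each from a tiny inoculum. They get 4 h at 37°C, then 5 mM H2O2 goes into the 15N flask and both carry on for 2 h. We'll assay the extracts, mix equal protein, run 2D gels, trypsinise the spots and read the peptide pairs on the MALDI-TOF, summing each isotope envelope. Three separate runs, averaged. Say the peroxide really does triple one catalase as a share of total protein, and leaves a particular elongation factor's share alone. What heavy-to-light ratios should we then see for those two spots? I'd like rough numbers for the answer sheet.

Growing from a tiny inoculum means essentially all the protein in the heavy flask is built from 15N. Its peptides gain about 1 Da per nitrogen but run in the same gel spot and ionise like their light partners. Since you mix equal protein, each heavy-to-light ratio compares that protein's share of the total in the two cultures.

Only the stressed flask gets the isotope, so could the label itself shift those shares? It would have to alter metabolism appreciably, but 15N barely changes reaction rates and your broths have the same formulation. Any effect should be tiny beside a threefold induction. The residual 14N spreads the heavy signal over a few extra peaks, which summing the envelope takes care of.

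So put **about 3:1 for the catalase and about 1:1 for the elongation factor**. Those hold even if peroxide slows growth, because equal-protein mixing removes the difference in yield. As a rough marking allowance, I'd accept 2.5–3.5 and 0.8–1.2 for the three-run averages.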